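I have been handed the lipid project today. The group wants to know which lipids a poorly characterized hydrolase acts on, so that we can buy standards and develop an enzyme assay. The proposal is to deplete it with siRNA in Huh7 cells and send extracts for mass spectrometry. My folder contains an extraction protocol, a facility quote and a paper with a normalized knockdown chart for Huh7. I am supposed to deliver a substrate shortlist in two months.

My shortlist will mean something only if there is enzyme to lose. Otherwise I could end up buying standards for lipids shifted by off-target silencing. The chart cannot reassure me, since its control would equal one at any abundance. I therefore need evidence of expression before I book the facility.

I will start with supplementary tables from several Huh7 RNA-seq studies whose authors had no interest in this enzyme. I want untreated or vehicle columns, and I will flag any treated controls or uncertain identities. In each column I will divide the hydrolase value by the protein-coding sum and multiply by 1,000,000, then do likewise for TBP. Mixed counts, FPKM and TPM allow only order-of-magnitude comparisons. If modest genes are poorly detected, a zero tells me little.

This is where the project could change. If the tables agree on less than about one part per million, I will weight them above the paper and look for another liver line. That would not prove the authors wrong, because stocks vary and some scarce transcripts matter.

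Next I will run intron-spanning qPCR on our Huh7 and the candidates in the assay medium, with a known positive, a reaction lacking reverse transcriptase and a water blank. I will look at raw Cts and compute 2^−(Ct hydrolase − Ct TBP). Mid-thirties values, or about 1/32 of TBP or less, would worry me, though neither boundary is sharp. I also need a blot with an antibody that distinguishes positive from negative lysates.

If our stock convincingly expresses the enzyme, I will use it whatever the tables say. If not, I will move to a line that does. My fallback is overexpression against empty vector, which would show only what the enzyme can do.

After knockdown, a lipid makes my list only if the protein falls, separate siRNAs agree and a resistant construct reverses the change.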